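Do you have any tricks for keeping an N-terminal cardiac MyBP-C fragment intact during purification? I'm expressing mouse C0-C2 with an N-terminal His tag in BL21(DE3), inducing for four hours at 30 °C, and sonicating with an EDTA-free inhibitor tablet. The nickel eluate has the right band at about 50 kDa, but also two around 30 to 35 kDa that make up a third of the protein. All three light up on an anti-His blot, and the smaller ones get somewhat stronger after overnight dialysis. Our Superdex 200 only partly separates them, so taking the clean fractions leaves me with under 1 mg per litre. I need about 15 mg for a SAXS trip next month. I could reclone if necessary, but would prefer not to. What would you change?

I'd drop the overnight dialysis and go from nickel to ion exchange the same day. The smaller bands retain the N-terminal tag, and their sizes fit cleavage in the flexible M-domain. Their growth during dialysis suggests protease is following you through.

1. Induce with 0.1 to 0.3 mM IPTG overnight at 16 to 18 °C to reduce cleavage in the cells.
2. Add 1 mM fresh PMSF alongside the tablet, and sonicate in short bursts on ice.
3. Wash the nickel with 20 column volumes containing 500 mM NaCl and 30 mM imidazole. Collect into EDTA (2 mM final) and fresh inhibitors.
4. Desalt and try cation exchange in MES at about pH 6, with a shallow 25 to 400 mM NaCl gradient. Pilot this first, and try Q resin at pH 8 if binding or solubility is poor.
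5. Snap-freeze promptly, saving the Superdex for the beamline, ideally as SEC-SAXS.

To locate the damage, blot cells boiled directly in sample buffer beside lysate and eluate. Fragments already in the cells make expression the priority, and Rosetta is worth trying in case translation is stalling. Otherwise, concentrate on speed and inhibitors.

Test one litre this week, then scale up for 25 mg to cover losses. If it's still poor, add a C-terminal Strep-tag, so that sequential affinity columns select molecules with both ends.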